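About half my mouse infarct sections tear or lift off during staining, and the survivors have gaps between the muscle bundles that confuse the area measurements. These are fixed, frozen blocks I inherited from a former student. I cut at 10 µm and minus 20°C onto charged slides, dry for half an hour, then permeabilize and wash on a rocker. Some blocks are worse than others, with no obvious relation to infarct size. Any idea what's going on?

The likeliest problem is freezing damage in the blocks, made worse by marginal adhesion. Poor cryoprotection or slow freezing opens gaps between bundles and leaves fragile sections, which would explain why it varies by block rather than by infarct size.

To check, cut a good and a bad block in one session and look at the sections immediately, then again after a quick H&E.

1. Holes within myocytes and clefts present from the start, even deep in the block, indicate ice damage. Existing holes are permanent, but you may improve cutting by thawing one expendable block in PBS, sinking it in 15% and 30% sucrose, and refreezing in OCT in chilled isopentane. Chalky, shrunken blocks have dried in storage, so trim deeper.
2. Sections that start intact and then lift have an adhesion problem. Half an hour is short for fixed heart. Dry for two hours at room temperature or one at 37°C, then postfix on the slide in 4% PFA for ten minutes if your antigens allow. Skip the rocker, wash by gentle immersion, and keep Triton to 0.1% for ten minutes. Try fresh slides, or gelatin-coated or Superfrost Plus Gold ones.
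3. Cracks parallel to the blade edge point to cutting. Equilibrate blocks for 30 minutes, use a new blade and try 14 µm. Go a few degrees warmer if sections shatter, or down to minus 25°C if they are sticky with sucrose.

If the fibers are shrunken but free of holes, look up how those hearts were fixed. The 9% glyoxal/8% acetic acid recipe used for brain can make heart brittle and open gaps between fibers. If that was used, fix future hearts in PFA or plain 3% glyoxal in PBS.

I'd make the adhesion changes on every slide regardless. For irreplaceable blocks that still fall apart, tape transfer such as CryoJane is the best fallback.

For the measurements, threshold out empty space and report scar as a fraction of stained left ventricular tissue. Scar and muscle can separate unequally, so also measure infarct midline length as a percentage of circumference, which is less sensitive to gaps and suits thinned, healed infarcts. Score block quality blind and check that the bad ones don't cluster in one experimental group, since that could bias your result.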